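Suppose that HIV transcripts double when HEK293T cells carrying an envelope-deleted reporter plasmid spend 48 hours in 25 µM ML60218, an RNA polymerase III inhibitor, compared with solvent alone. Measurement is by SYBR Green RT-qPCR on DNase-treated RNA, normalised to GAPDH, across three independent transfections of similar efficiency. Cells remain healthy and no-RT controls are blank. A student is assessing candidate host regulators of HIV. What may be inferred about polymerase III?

Normalising to GAPDH assumes that the treatment leaves that message steady. Polymerase III inhibition can slow growth, but GAPDH is an abundant polymerase II transcript, and it would have to halve relative to the HIV RNA to explain your result. That seems unlikely in healthy cells, and its raw Ct at equal RNA input would show the required shift of about one cycle. The blank no-RT controls already deal with plasmid carryover.

The template deserves more thought. Reading HIV RNA as a measure of viral regulation normally assumes an integrated provirus in the chromatin of a T cell or macrophage. Yours comes from many unintegrated plasmid copies, in cells containing adenoviral E1A and SV40 large T antigen. The LTR and Tat do work there, so the assay is a reasonable first screen, but it says little about integration or latency. A general effect on plasmid retention or expression could also reach twofold despite similar transfection efficiency. An unrelated promoter on the same backbone would reveal that.

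Then there is the step from compound to enzyme. ML60218 inhibits human polymerase III at concentrations in the tens of micromolar, so 25 µM is a sensible dose that should give partial inhibition. However, two days at that concentration leaves real room for other targets, and for indirect effects of reduced tRNA and other small RNAs.

The student can conclude that ML60218 roughly doubles steady-state HIV reporter RNA relative to GAPDH in these cells. That is consistent with polymerase III activity restraining HIV expression, directly or indirectly, and justifies keeping it as a candidate. It does not yet establish that polymerase III is responsible, or distinguish transcription from RNA stability. I would next confirm that a short-lived precursor tRNA falls, see whether POLR3A knockdown reproduces the increase, and repeat the comparison with an integrated reporter in a T-cell line.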